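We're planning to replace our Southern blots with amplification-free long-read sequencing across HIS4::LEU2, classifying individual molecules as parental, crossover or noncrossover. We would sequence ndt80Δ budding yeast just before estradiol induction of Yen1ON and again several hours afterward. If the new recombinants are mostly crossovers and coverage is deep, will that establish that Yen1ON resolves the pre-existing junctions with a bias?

No, because a read cannot tell you when its initiating break formed. Your arrested cells keep making breaks, which skews Yen1ON products toward crossovers whatever instrument counts them. With breakage stopped, the two classes come out approximately equal. Put some of your sequencing budget into more conditions.

Begin with uninduced samples spanning the induction window. If recombinants are still accumulating, cross in the REC104-FRB anchor-away system. Allow seven hours of sporulation for junctions to form, then treat half the cells with 1 µg/mL rapamycin to block further breaks and half with DMSO. At eight hours, sample both and divide each between vehicle and 4 µM β-estradiol. Collect all four at twelve hours.

Verify that recombinant frequencies plateau with rapamycin alone. With rapamycin and estradiol, divide the rise in crossover frequency by the rise in noncrossover frequency. For DMSO, subtract the uninduced rises first, since background noncrossovers can mask a skew. Attribute a bias to processing of the pre-existing junctions only if it persists in rapamycin.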